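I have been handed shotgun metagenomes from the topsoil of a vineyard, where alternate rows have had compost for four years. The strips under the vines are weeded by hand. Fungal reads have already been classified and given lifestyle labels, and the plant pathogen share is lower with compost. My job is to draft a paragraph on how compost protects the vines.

First I need to know whose pathogens these are. The label covers parasites of any plant, and hand weeding leaves moss behind. Compost might simply bury that host. I will divide each taxon's between-treatment difference in mean share by the whole guild's difference, look up the hosts of the biggest contributors, and refit without them, reporting both estimates. If the effect goes with one taxon, it is that taxon's response. A grapevine pathogen would still matter, but a moss specialist would give me no grounds for writing about vine protection.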